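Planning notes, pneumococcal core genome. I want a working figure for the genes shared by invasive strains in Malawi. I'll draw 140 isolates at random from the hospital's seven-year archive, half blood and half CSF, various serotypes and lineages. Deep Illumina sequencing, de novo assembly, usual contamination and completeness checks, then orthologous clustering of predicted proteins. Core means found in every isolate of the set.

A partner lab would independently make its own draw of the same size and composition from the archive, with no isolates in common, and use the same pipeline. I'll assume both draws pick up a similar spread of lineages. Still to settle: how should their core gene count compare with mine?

One thing to weigh is that a strict core can only shrink as genomes are added, so 140 isolates will give a higher count than the whole archive would. However, both labs stop at 140 and sample the same population, so that excess applies equally to you both. The curve is also fairly flat by then. A gene missing from 5% of the archive has less than a 0.1% chance of appearing universal in your draw. Chance mainly affects genes with rare absences: one missing from 0.5% of isolates survives in about half of draws. Even with 200 such genes behaving independently, the standard deviation of the difference between your counts would be only about ten. Linked losses would widen that somewhat.

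The other risk is a single incomplete assembly or unusually divergent isolate, which could remove many genes from one lab's core. It would need to remove a hundred or more to alter the picture, and deep sequencing, your quality checks and a similar spread of lineages make that unlikely.

Their count should be very close to yours, probably within a few tens of genes, or a few per cent, with neither expected to be higher. As a rough guide, both might fall around 1,200–1,500, depending on the shared clustering settings. The lists will overlap heavily without being identical, and pooling all 280 would give a somewhat smaller core. Your count is a sound working figure if you quote it as the genes shared by 140 invasive isolates from this archive.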